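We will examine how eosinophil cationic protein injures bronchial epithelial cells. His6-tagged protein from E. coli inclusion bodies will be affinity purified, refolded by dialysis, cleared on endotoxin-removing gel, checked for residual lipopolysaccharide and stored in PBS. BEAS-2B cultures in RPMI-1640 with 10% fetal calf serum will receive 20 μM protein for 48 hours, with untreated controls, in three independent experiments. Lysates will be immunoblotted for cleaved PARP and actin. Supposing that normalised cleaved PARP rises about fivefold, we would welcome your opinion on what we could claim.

PARP is cleaved by executioner caspases, so a fivefold rise in the cleaved fragment, normalised to actin and reproduced in three experiments, is a substantial apoptotic signal.

With a protein made in E. coli, it is natural to ask whether endotoxin is responsible. For that, a large amount would have to survive purification and then kill these cells. Here the protein is affinity purified, dialysed, passed over endotoxin-removing gel and checked for what remains. Moreover, BEAS-2B cells respond to modest lipopolysaccharide doses mainly by releasing cytokines, with appreciable death generally requiring micrograms per millilitre or more. Even at roughly 0.35 mg/mL protein, trace carryover should fall far short of that. Dialysis also removes denaturant and imidazole. By contrast, 20 μM is a plausible dose for toxicity from this cationic, membrane-active protein.

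Report the measured endotoxin level with your methods. You could then claim that recombinant eosinophil cationic protein, at 20 μM for 48 hours, induces PARP cleavage indicative of apoptosis in BEAS-2B bronchial epithelial cells.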